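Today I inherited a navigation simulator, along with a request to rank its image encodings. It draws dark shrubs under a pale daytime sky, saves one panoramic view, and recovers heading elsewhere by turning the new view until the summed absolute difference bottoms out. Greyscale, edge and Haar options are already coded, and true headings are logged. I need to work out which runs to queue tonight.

Ordinarily I would score everything against untouched greyscale, but that changes two things at once. Edges and Haar details extract structure, and they also wipe out the flat sky. Greyscale is left with huge sky-to-shrub differences, which probably make it follow the closest outlines, the very ones that move most. I could end up praising features for mere sky removal.

So the essential run is pixels with the sky set to zero in both views and everything else preserved. I will take the mask from the renderer, look it over, and make sure the skyline contrast really shrinks. Untouched greyscale stays in the table, but the masked version is the one to beat. At 1°/px it could plausibly draw with edges and leave Haar behind.

I will queue 0.5, 1, 2 and 4°/px and find how far sideways I can go before 10% of locations miss by more than 22.5°. If Haar leads only at the finest setting, summing coefficient magnitudes down each column should show whether distant shrubs carry the weight. Tilt and obstruction runs come next, since I have little reason to assume one winner everywhere.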